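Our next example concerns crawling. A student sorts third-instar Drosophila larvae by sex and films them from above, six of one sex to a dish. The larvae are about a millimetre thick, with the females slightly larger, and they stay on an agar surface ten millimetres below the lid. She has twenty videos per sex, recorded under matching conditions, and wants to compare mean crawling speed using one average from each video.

When would identical dishes be unfair? Think of adult flies under a ceiling lowered to prevent overlaps. They still walk, but females are disturbed more, probably because they are bigger, and confinement passes for a sex difference.

Now look at her dimensions. These larvae have about nine millimetres of air above their backs, so the lid squeezes neither sex. She needs no trial of different heights. She should compare the video averages as planned, with an ordinary two-sample test, and report the difference with its confidence interval.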